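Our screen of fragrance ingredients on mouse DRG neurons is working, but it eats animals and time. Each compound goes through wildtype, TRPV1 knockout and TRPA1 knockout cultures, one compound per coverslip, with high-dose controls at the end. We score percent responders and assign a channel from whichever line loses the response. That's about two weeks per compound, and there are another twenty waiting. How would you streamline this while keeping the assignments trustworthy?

I'd screen all twenty in a calcium plate assay using HEK293 cells expressing mouse TRPA1, mouse TRPV1 or neither. Try 1 to 300 µM with matched vehicle, sealing plates because fragrances evaporate.

Then test on wildtype neurons, three or four compounds per coverslip in varied order, retesting hits singly because of desensitization. Assign channels with 1 µM A-967079 or SB-366791, reserving knockouts for disagreements. Without cell lines, start here. Small spots of cells stretch each mouse to a dozen or more coverslips.

I'd also change the assignment rule. TRPV1 deletion can weaken TRPA1 responses, which high-dose controls can hide, so loss in that line doesn't establish a TRPV1 agonist. This varies between agonists and labs, so check your line with a submaximal cinnamaldehyde control. Score amplitude as well as percent responders, require two methods to agree, and recheck earlier TRPV1 calls with acute blockade.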